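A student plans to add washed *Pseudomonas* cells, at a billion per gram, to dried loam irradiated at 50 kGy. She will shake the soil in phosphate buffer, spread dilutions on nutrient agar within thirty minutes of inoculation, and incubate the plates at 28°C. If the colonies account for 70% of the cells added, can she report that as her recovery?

The calculation treats a harshly treated material as contributing nothing. That can fail when something magnifies a small remainder. An enzyme missing one anchor for its iron-sulfur cluster, for instance, can remain quite active after the cluster is rebuilt, probably because excess ingredients fill the weakened site.

In soil, the magnifier is growth. *Deinococcus* can survive heavy irradiation, and days in rewetted soil could let a few survivors overtake an inoculant. Here, however, the soil is wet for only half an hour. Survivors have no time to multiply, and the dilutions needed to count a billion cells per gram leave them far behind. She can count every colony and report 70% recovery.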